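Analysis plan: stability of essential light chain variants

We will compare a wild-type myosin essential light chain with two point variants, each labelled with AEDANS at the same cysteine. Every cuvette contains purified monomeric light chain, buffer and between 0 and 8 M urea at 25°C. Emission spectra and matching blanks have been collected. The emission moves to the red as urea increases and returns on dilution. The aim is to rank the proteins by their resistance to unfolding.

The red shift will be interpreted as increasing solvent exposure during unfolding. Shift direction becomes unreliable when a labelled light chain starts out bound to heavy chain, because release changes the dye's environment and can itself move emission toward the blue. These cuvettes contain no heavy chain, so no release control is needed.

We will subtract blanks, plot intensity at a fixed wavelength against urea concentration, and fit each transition with sloping baselines. Proteins will be ranked by midpoint concentration, with confidence intervals, as a measure of stability around the labelled site.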